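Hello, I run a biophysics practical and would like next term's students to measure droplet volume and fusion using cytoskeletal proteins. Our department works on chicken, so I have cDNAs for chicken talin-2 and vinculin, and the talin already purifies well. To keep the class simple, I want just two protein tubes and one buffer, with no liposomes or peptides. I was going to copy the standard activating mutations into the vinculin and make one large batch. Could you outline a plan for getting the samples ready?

The usual approach is to copy N773A/E775A, but that weakens only one of the two contacts holding vinculin's head to its tail. With nothing else to open talin-2, your students would probably see empty fields. Using the talin-binding D1 domain also fails, probably because it leaves talin dimers unconnected. Here is what I would do.

1. Disrupt both contacts in full-length vinculin. The human recipe is N773A/E775A plus K944Q/R945Q/K1061Q. Align chicken against human vinculin and change all five corresponding residues, checking the numbering. A C-terminal SNAP–His tag allows purification from bacteria and labelling.

2. Make a small batch first. I cannot promise that the recipe transfers to chicken proteins, so prepare the human fivefold mutant as a reference and include the chicken double mutant for comparison.

3. Keep talin-2's dimerisation domain. Stay with this isoform, since talin-1 tends to give smaller droplets.

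4. Prepare buffer to give final concentrations of 10 mM imidazole, pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), and include an oxygen scavenger. Allow for the salt in both protein tubes. Stick to this buffer, as the requirement is established only for low salt with crowder.

5. Mix the proteins together and then dilute. Explore equal concentrations between 1 and 6 µM, wait an hour at room temperature, and pick the class concentration from total droplet volume.

6. Verify that the objects are spherical, merge and regain fluorescence after bleaching. They mature, so have every group image at the same interval after mixing.

7. Prepare negative controls. Wild-type vinculin and the fivefold mutant with the equivalent of A50I should give nothing, while talin lacking its dimerisation domain should give very little.

If the pilot stays clear, recheck the vinculin construct before adding methylcellulose.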